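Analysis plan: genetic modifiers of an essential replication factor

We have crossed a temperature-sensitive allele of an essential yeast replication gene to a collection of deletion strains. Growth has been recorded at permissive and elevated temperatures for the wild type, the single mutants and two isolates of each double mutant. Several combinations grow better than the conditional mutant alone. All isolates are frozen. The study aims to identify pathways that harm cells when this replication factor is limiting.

Protein abundance will be assessed before any rescue is interpreted. Many conditional proteins are unstable, and a strain that regains the protein will grow better whatever pathway was deleted. A mutagenic allele can both generate suppressors and select for them. Agreement between isolates will therefore not count as proof, since each faced that selection. How often this happens is unknown, so we will check every candidate.

1. We will grow the wild type, the single mutant and the exact isolates scored at permissive temperature, then shift them until the single mutant's protein is depleted. We will try three hours at 35°C and adjust by time course. Extracts will be immunoblotted with a loading control.

2. Each isolate's normalized signal will be compared with the single mutant's on the same blot. Where protein has returned, we will report rescue associated with restored protein and make no pathway claim, because the factor may no longer be limiting.

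3. We will delete a second gene dedicated to each candidate pathway, avoiding genes with major roles elsewhere. Unchanged growth will count against that pathway.

4. Important combinations will be retested in fresh tetrads, including expected interactions that scored as neutral, since suppression can conceal lethality. Rare survivors will also be blotted.

5. Before attributing rescue to a suppressor, we will backcross to see whether it separates from the deletion, add back the deleted gene, and sequence the conditional allele. The deletion itself could affect abundance.

A pathway role will be proposed only when protein remains low, other pathway deletions agree, and rescue segregates with the deletion and is reversed by complementation. An unchanged blot alone will not suffice, because suppressors can restore activity or bypass the defect. If the protein proves stable but inactive, conclusions will rest on the genetic tests.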